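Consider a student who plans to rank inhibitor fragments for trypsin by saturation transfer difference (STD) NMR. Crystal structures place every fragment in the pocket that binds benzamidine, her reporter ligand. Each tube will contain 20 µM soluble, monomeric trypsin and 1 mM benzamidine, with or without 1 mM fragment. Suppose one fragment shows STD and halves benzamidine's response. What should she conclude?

A ligand acquires saturation while bound to an irradiated protein and retains it briefly after release, so its STD reflects its share of the binding site. A falling signal can be ambiguous in self-assembled gels, where an additive may join the network and substituting it lowers the gelator concentration.

Here the ligands share one pocket on a soluble protein, and both protein and reporter concentrations are constant. The ordinary competition reading applies. She should conclude that the fragment displaces benzamidine, and rank the fragments by how far each reduces the reporter's STD.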